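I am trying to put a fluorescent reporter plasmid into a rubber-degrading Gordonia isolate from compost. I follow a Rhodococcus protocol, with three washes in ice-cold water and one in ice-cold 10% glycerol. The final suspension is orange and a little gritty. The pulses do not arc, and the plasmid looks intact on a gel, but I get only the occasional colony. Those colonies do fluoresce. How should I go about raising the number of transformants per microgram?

Most people would start with a voltage series, but that leaves the grit in the cuvette. Those grains are probably clumps, which may shield cells from DNA and expose them unevenly to the pulse. Cold washing can make some soil actinomycetes clump heavily, even when it suits their relatives, so test wash temperature first.

1. Grow one culture as usual and divide it in two without icing it.
2. Harvest both halves at 2,400 × g for 10 minutes at 15 °C.
3. Wash each three times in deionized water and once in 10% glycerol. Keep one half ice-cold and the other at room temperature, using equal volumes, spin speeds and spin times.
4. Inspect every resuspension, and compare the finished preparations under a microscope. Clumps that survive pipetting are your warning sign.
5. Match the final densities in 10% glycerol, chill both suspensions equally, and use them straight away.
6. Give equal volumes the same amount of DNA and your current pulse. Recover and plate them identically, including a no-DNA control for each.
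7. Calculate efficiency as colonies ÷ (µg of DNA × fraction plated). Confirm that the controls are blank and check transformants by PCR, retesting negatives because colony PCR can miss them.
8. Repeat with independent cultures.

Do not choose between the preparations by their survival on nonselective agar. A whole clump makes one colony, so aggregation can look like cell death.

If room-temperature washing repeatedly gives smoother suspensions and more transformants, adopt it and put only the finished cells on ice. You can then tune the pulse if necessary. The support for this change comes from one Nocardia strain, and clumping has not been proved to be the cause of low yields, so let your own comparison decide for Gordonia.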